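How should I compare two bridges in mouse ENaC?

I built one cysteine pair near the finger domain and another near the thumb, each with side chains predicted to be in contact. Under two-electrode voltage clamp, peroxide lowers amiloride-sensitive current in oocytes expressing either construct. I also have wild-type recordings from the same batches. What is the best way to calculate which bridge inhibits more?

Best answer: Most people normalize each peroxide response to wild type, which misses damage at the introduced cysteines themselves. A lone thiol can mediate heavy inhibition that DTT cannot undo. Your apparent winner might merely contain the most vulnerable cysteine.

Make the single mutants for both sites. Screen everything for spontaneous bridges with 10 mM DTT for two to five minutes, since bonded pairs need reducing and washing first.

Next, move to new oocytes and use copper sulfate, at only 1 µM for about 40 seconds. This can close a bridge without suppressing the controls. Real linking should require both cysteines, persist in wash solution and lift with a minute of 10 mM DTT. These conditions derive from a single pair, so validate each site, beginning with wild type.

Express each response as the fraction of current remaining, R. Without linking, you would expect E = R_single1 × R_single2 / R_wildtype, so compare 1 − R_double / E between sites. Keep your peroxide data wherever both singles behave like wild type. The ranking describes whole-cell current, as the two bridges may form to different extents.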